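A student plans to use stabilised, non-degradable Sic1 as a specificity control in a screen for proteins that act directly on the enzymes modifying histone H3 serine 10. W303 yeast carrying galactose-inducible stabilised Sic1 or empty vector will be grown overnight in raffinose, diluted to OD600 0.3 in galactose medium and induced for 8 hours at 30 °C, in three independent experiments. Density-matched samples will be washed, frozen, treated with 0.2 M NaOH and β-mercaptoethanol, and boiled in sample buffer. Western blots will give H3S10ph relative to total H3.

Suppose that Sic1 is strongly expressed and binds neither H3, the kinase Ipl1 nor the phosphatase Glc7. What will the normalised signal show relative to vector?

Normalising a histone modification to total H3 works as a test of enzyme regulation when the cultures being compared are similar, asynchronously dividing populations. The blot averages over all cells, so it silently relies on either the mark being steady through the cell cycle or both cultures having the same mix of stages. Neither condition holds here.

H3 serine 10 phosphorylation is largely mitotic. Ipl1 deposits it as cells go through mitosis, and Glc7 removes it as they exit. In the vector culture, most of the signal therefore comes from the minority of cells in mitosis. Sic1 inhibits the Clb-Cdc28 kinases needed for S phase and mitosis, and its destruction is what normally permits DNA replication. Strong expression of a non-degradable form arrests cells at the G1/S boundary, typically with unreplicated DNA and elongated buds.

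For this to be negligible, most cells would have to keep cycling. Eight hours covers roughly three doublings in galactose, which is ample for nearly all expressing cells to reach the block and lose their earlier phosphorylation. A few that escape or lose the plasmid would leave only some residual signal. Density matching cannot restore the missing mitotic cells. Arrested cells also keep enlarging and give less histone per OD unit, but total H3 corrects for that loading difference.

The normalised H3S10ph signal should be markedly lower than vector, probably by severalfold, even though Sic1 binds none of the three proteins. Sic1 would look like a hit and is unsuitable as a negative control, although it would illustrate an indirect cell-cycle effect well. An inert protein expressed at a similar level is a better control. Candidates should be checked by DNA flow cytometry and compared at a matched stage, for example by inducing them after nocodazole arrest, before direct action is tested with purified enzymes.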